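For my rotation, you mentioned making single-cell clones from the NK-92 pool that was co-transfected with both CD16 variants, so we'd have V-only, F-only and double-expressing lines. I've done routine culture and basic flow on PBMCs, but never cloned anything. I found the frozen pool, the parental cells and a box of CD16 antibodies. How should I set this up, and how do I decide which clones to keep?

I'd sort single cells on 3G8, which sees both variants, then assign each clone by sequencing. Your box may also hold MEM-154, which distinguishes 158V from 158F on primary NK cells. On NK-92 transfectants it can stain weakly even with V present, probably because they carry far less CD16. Weak staining therefore doesn't make a clone F-only, even if the antibody types donors correctly. Use it as supporting evidence only if sequenced V and F clones of similar 3G8 brightness separate reproducibly.

Thaw the pool and parentals, allow a week or two to recover, and test for mycoplasma. Titrate 3G8 with parentals as your negative, and stain any other CD16 antibody separately because they can compete. Freeze spare pool first.

NK-92 cells dislike being alone, so sort into five to ten round-bottom 96-well plates containing 200 µL of their usual medium with 25 to 50% filtered conditioned medium and 200 to 500 U/mL IL-2. Without a sorter, plate 0.5 cells per well. Mark single-cell wells early, refresh half the medium with IL-2 twice weekly, and allow three to five weeks. If little grows, add irradiated parental feeders.

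Sequence across position 158 from cDNA, using a vector-specific primer to avoid the endogenous gene, with parental and no-reverse-transcriptase controls. Double expressers should show both bases, and recloning will exclude a mixed well. The variants may be unequally expressed, so deep sequence the finalists to check proportions.

Keep three clones per type with a single CD16 peak, roughly matched 3G8 brightness (it binds V somewhat better), and similar growth and K562 killing. Freeze them early, then recheck expression after a month and confirm ADCC.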